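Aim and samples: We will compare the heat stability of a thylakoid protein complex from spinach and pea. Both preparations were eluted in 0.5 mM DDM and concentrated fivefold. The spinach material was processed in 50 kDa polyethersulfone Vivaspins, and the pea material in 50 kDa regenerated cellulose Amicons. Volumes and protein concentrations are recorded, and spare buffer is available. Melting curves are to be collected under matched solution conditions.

Detergent will be estimated separately for each device, because micelle mass and nominal cutoff do not predict retention. Dilute DDM passes the polyethersulfone unit almost freely but accumulates in the cellulose unit, which could mimic a species difference.

We will use free DDM = initial × [1 + cf × (n − 1)], where n is the fold concentration. Provisional retention factors (cf) of zero and 0.6 give 0.5 mM for spinach and 1.7 mM for pea. These factors are thinly supported, so we will assay buffer-only spins at the same starting concentration, check the lipid-containing samples directly, and equalize DDM before heating.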